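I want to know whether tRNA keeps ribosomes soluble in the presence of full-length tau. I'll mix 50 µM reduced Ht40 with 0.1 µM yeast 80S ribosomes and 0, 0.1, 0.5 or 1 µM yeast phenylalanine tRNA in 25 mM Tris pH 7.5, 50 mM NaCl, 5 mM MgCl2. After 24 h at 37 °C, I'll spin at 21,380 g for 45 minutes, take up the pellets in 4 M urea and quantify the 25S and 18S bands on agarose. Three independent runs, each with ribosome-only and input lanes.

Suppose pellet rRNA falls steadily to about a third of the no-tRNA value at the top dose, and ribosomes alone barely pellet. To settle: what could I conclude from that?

I could conclude that tRNA protects ribosomes from tau-dependent aggregation in a dose-dependent way under these conditions. At 1 µM, about ten tRNAs per ribosome, it prevents roughly two thirds of the pelleting seen without tRNA.

The ribosome-only lane shows that the buffer, the 24 hours at 37 °C and the spin bring down very little, so the material pelleting in the mixture depends on tau. Tau and ribosome concentrations are fixed across the series, leaving tRNA as the variable. At about 76 nucleotides, tRNA runs far ahead of the 25S and 18S bands and adds nothing to their signal. A steady decline across the doses in three independent runs would be hard to put down to uneven pellet recovery.

RNA can induce tau aggregation, so could the tRNA be creating aggregates of its own and misleading me? If those aggregates trapped ribosomes, or if tRNA clumped ribosomes directly, pellet rRNA would rise, which is the opposite of the supposed result. If tRNA instead drew tau into complexes that left ribosomes out, the ribosomes would really be staying in solution, and that would simply be how the protection works. Any pelleted tau and tRNA would be invisible in the bands I am measuring. There is also already about 550 µM of rRNA nucleotide in every tube, against only 76 µM added by the top tRNA dose, so tau meets plenty of RNA throughout the series. This possibility does not change the reading.

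The likeliest explanation is that tRNA competes with the ribosome's RNA surface for the positively charged regions of tau, although the pelleting assay does not establish the mechanism. The statement to record is that yeast phenylalanine tRNA keeps ribosomes substantially more soluble in the presence of Ht40, with protection still partial at 1 µM.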